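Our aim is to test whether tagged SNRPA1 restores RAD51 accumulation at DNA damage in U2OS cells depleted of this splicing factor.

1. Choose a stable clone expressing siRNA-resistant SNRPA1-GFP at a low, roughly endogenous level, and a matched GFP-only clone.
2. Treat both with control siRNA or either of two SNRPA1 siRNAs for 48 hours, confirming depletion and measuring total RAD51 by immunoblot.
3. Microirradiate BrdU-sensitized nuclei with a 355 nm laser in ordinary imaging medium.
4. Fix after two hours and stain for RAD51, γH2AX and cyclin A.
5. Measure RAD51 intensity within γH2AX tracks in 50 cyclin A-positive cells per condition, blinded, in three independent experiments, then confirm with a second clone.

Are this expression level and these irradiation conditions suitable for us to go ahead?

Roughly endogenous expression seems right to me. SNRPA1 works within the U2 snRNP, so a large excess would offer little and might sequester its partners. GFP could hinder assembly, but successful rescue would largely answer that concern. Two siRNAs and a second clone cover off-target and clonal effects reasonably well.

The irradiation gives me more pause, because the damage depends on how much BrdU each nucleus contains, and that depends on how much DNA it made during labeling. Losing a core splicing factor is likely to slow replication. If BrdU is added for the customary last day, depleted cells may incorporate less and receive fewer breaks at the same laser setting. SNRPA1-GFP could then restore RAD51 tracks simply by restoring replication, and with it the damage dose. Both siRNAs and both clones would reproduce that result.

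How much of that risk survives your scoring? It would be serious if you averaged over all nuclei, including those that had stopped cycling. But you score only cyclin A-positive cells, which favors those that replicated during labeling, and only within γH2AX tracks, where damage demonstrably occurred. A gross shortfall in damage should also show in those same images, so I see no need for a separate experiment.

Could low expression make the laser assay too insensitive? It might if you were filming SNRPA1-GFP itself, since a protein mostly occupied in splicing may have few spare molecules to form a visible stripe. Your readout, however, is antibody staining of RAD51. The tagged protein need only do the job of the endogenous one, and a roughly endogenous level is the fairest test of that. BrdU with 355 nm light produces the necessary breaks, and two hours allows resection and RAD51 loading.

Both the expression level and the irradiation conditions are suitable, and I would go ahead as written.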